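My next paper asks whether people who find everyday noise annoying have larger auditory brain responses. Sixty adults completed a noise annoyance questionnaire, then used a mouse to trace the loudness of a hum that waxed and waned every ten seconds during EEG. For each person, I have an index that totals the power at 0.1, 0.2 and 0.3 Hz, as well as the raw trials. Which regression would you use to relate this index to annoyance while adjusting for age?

Rebuild the index first, or you may be relating annoyance to mouse tracking. Continuous rating can inflate 0.2 and 0.3 Hz, so exclude both unless they persist in recordings without rating.

Remove recurring sound-evoked transients, then calculate log power at 0.1 Hz relative to the adjacent bins. Confirm that scores are reliably positive across people and that trial phases align beyond chance. Sound may fail these checks, in which case report no reliable response and stop. Otherwise, regress annoyance on score and age, treating the result as provisional without that control. The score is not a validated measure of hearing sensitivity.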